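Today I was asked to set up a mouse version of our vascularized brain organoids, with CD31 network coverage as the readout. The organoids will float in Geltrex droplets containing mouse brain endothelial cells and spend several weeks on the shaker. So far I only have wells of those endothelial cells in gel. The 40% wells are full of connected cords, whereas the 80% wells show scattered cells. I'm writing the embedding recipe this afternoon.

I shouldn't reject 80% because of those wells. Around an organoid, the gel only carries the cells until it erodes, and they link up once they meet the tissue. Meanwhile, I need droplets that stay whole, and 60% is already fragile. My recipe will be four volumes of Geltrex to one of cell suspension, giving 80% with 2,000 cells per µL. I can't assume human conditions suit mouse tissue, so I'll check droplet survival and organoid CD31 networks at nearby concentrations under shaking. Dilution needs both poor networks at 80% and softer droplets that last.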